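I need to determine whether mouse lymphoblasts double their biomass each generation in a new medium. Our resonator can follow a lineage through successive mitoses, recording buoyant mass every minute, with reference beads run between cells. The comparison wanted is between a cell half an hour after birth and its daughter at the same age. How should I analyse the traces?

Drift is the first thing anyone would query in such long recordings, but the beads let me correct it.

I am still reading one component from a total, and anything else included would inflate it. Burning polyamine off nanotubes can overstate the coating in this way, probably because some tube burns too. My traces cross early mitosis, where swelling, possibly with ion uptake, can make biosynthesis look faster than it is.

To distort my answer, however, that contribution must be present at one endpoint and missing from the other. The cells may well swell, but they shrink back in anaphase, and both my readings fall at the same age after division.

I'll use untreated cells, average a few readings around each endpoint, and divide daughter mass by mother mass. A mean ratio near one across lineages will indicate doubling each generation.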